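Anyone sequencing tuberculosis cultures would naturally assume that alkaline extraction is useless, because it unpairs the strands that library preparation needs paired. Yet I read that cleaned-up GenoLyse extracts sequence about as well as conventional ones, for reasons unknown.

Protein chemists similarly discard biotin-tagged sections after checking them with an avidin stain, presuming the tag blocked. Sections stained with Deep Space Black still give comparable profiles, probably because hot detergent removes the avidin. Both fields write off material that remains readable.

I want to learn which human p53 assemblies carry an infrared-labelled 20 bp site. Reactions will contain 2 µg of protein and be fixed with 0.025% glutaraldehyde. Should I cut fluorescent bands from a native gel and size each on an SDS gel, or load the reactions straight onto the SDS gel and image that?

The first route exists only because I presume that a treatment destroys my signal, whereas the detectable part of a sample is often its most durable. SDS stands where the alkali and stain stood. Distrusting it would cost me time and material in band recovery.

The analogy only prompts the question, but for p53 the answer is known. Despite glutaraldehyde's weak reaction with duplexes, mild fixation somehow keeps the probe with the tetramer and higher bands. I'll take the second route, fixing for 20 minutes and running unheated samples on a 4–12% gel at 4°C and 150 V for about 3.5 hours. Overlaying the dye scan with a subsequent protein stain will show each assembly's size and whether it carries DNA.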